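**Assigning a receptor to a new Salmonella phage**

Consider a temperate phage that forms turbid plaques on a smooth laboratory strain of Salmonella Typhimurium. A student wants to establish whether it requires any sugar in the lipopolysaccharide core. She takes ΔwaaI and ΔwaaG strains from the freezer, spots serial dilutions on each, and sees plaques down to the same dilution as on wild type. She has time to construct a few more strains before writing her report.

Change the core while leaving O-antigen in place. To do so, delete waaB, which adds the branch galactose, and verify a wild-type ladder on a silver-stained gel. The freezer strains cannot settle the question, because both have shed O-antigen and may admit phage through a newly accessible protein.

Assay plating and adsorption throughout the panel, however sensitive a strain appears. Failure to infect ΔwaaB, corrected by complementation, establishes a requirement for the galactose despite the earlier plaques. Successful infection leaves the role of the main chain in smooth cells undecided.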